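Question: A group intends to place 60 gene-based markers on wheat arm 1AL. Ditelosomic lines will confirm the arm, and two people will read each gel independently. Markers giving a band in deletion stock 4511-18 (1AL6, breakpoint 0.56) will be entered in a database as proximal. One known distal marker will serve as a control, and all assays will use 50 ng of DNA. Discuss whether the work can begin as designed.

Model answer: The design assumes that a familiar stock's contents are known, although they have barely been sampled. Lines kept for one characteristic often differ in others, and an experiment inherits those differences unnoticed. Thus researchers may try to silence the enzyme NSD1 in HepG2 liver cancer cells, which have almost none of its RNA to begin with, and misinterpret the lack of response.

Here the risk is an unexpected presence. Cytology shows that the arm is short, but not that all its distal sequence has left the genome. Surviving pieces would give false proximal entries, and one control marker could easily fall outside them.

The design needs changing, because 1AL6 is known to amplify some markers belonging to the 0.61–1.00 bin. The mechanism and error rate are not established. The group should score all 60 on 1AL1 (0.17) and 1AL3 (0.61), alongside several distal controls spread along the arm. After ordering the lines by breakpoint and confirming that their losses are nested, it should enter markers missing from both as 0.61–1.00, even when 1AL6 gives a band.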